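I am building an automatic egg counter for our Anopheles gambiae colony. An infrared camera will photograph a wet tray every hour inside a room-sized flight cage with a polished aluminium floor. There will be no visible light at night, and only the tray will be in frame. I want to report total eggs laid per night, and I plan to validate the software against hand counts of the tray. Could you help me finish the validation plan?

Your camera could match the hand counts perfectly and still miss part of the total. In big cages floored with reflective aluminium, these mosquitoes often drop eggs on the floor when the tray is unlit, and those eggs would be outside your frame.

So validate the tray as well as the software. Run a couple of nights as designed, starting with a clean floor, and search it each morning. If you find next to nothing, keep your design.

If you find more, add a faint visible lamp pointing at the tray from dusk to dawn. It plausibly draws laying towards the tray. Barely enough light to see the tray by seems a sensible place to begin. You can collect eggs this way, but only a comparison will tell you what it buys in your cage.

Run the lamp on alternate nights, leaving the tray where it is and cleaning the floor each time. Hand-count both, and compare tray eggs divided by all eggs. If the lamp improves that ratio, build it into the rig and calibrate the camera with it on.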